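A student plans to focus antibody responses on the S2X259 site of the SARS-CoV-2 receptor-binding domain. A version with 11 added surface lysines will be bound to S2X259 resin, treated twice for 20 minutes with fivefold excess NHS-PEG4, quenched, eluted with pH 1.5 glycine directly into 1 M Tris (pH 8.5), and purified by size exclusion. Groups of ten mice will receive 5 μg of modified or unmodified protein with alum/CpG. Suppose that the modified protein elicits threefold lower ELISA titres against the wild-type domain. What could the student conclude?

The harshest reagent is the pH 1.5 glycine, which could unfold the domain as well as release it. However, exposure is brief, Tris neutralises it immediately, four disulfides favour refolding, and size exclusion removes aggregates and most leached antibody. Much of the protein would have to remain misfolded yet monomeric to explain a threefold drop, which is unlikely. The resin also selects for folded protein and shields the intended site during labelling.

NHS-PEG4 removes a positive charge from each lysine that it masks, potentially altering association with alum and CpG. This could shift titres somewhat, but acylation should, if anything, favour adsorption to positively charged aluminium hydroxide. The quench and buffer salts are removed on the column.

The larger effect is PEG's intended one. Together with the added lysines, it hides or alters much of the surface, while the wild-type ELISA counts antibodies against every native epitope. Removing two thirds of that response would give the stated result even if the S2X259 response were unchanged, and so would a uniform weakening of all responses.

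The student could conclude that the modified protein elicits less total antibody recognising the wild-type domain, as expected from masking. That neither demonstrates focusing nor shows that it failed. Deciding requires confirming that the final protein still binds S2X259, then measuring the site-directed share of each serum by S2X259 competition or binding to an epitope-knockout domain. Focusing would appear as a larger share despite the lower total.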